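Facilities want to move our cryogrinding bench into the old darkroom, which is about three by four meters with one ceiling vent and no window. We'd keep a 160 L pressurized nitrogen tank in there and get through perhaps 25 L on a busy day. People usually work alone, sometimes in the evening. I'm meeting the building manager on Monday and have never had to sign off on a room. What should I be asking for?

Ask for a written oxygen depletion assessment from your safety officer, and don't sign until it's done. As described, the room isn't suitable. It holds roughly 30 m³ of air, while 25 L of liquid nitrogen makes 17 m³ of gas and a tank failure could release 110 m³, enough to kill without warning.

I'd also ask for:

- The tank kept outside, or a larger room. Piped supply needs an automatic shutoff.
- Measured, continuous extraction to outdoors, with low-level intake, makeup air and a failure alarm. Does that vent run in the evening?
- A fixed oxygen monitor alarming at 19.5%, inside and outside.
- Relief valves piped outdoors.
- An outward-opening door with a window.
- No lone filling or evening grinding, and an emergency plan forbidding rescue entry.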